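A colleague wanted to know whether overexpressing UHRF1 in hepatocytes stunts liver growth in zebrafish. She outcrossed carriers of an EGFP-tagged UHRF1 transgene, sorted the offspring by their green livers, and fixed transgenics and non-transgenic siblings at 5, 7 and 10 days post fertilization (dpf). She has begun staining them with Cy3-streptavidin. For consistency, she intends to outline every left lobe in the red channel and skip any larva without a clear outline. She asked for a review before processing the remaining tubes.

The tracing plan needs to change, because one stain will not give comparable areas in these groups. Streptavidin binds endogenous biotin, so its signal depends on the condition of the hepatocytes. Livers overexpressing UHRF1 stain at 5 dpf but lose staining by 7 dpf, although EGFP still shows them and sibling livers still stain. Loss of hepatocyte functions is the likely but unproven reason. Red outlines would exaggerate shrinkage, and skipping unstained larvae could discard all the older transgenics.

She should trace transgenics by EGFP and siblings by Cy3, once she has shown that the labels agree.

1. After overnight fixation in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C, and rehydrate. Block for 90 minutes in 3% BSA, then stain overnight at 4°C with 1:500 Cy3-streptavidin.
2. Omit peroxide bleaching and confirm that EGFP survives processing. If it does not, stain with anti-GFP.
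3. Image the left side in both channels at each age, looking for green liver without red signal. Normal staining in siblings processed alongside argues against a failed batch.
4. In 5 dpf transgenics, trace each left lobe independently in each channel, excluding gut and yolk. Calculate d = ln(EGFP area / Cy3 area) per larva. The ratio between labels is exp(mean d). Its confidence interval should stay close to one relative to the effect she seeks, and d should not vary with size.
5. If so, use EGFP for transgenics and Cy3 for siblings at all three ages, and state this in the report.
6. Otherwise, cross an independent liver reporter into both groups or measure histological sections.

The substitution has support from only one model, and agreement after 5 dpf is assumed. EGFP can also miss silenced or dedifferentiated tissue, so she should examine some older livers anatomically. She should report projected left-lobe area, with loss of staining as a separate phenotype.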